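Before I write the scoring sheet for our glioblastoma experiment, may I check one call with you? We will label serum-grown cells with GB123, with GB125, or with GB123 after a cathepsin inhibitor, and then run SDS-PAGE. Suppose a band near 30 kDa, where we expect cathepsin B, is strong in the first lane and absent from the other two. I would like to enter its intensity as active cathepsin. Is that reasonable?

Yes, it is. The band to exclude in serum-grown glioblastoma cells is the one near 66 kDa, which appears to be albumin and is strong with both GB123 and the warhead-free GB125. Yours runs at cathepsin size and is missing with GB125, so its labeling requires the warhead. Its loss after inhibitor pretreatment shows that it requires protease activity as well.

Draw a box around that band, measure it across equally loaded GB123 lanes, and enter the values as active cathepsin, just as you proposed.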